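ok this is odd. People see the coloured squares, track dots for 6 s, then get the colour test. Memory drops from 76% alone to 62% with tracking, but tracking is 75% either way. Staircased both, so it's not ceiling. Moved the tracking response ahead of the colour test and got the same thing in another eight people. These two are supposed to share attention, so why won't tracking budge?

My best bet is that nesting tracking inside the memory delay lets people protect it. The colours must survive the whole tracking task, so memory can take all the loss even with a shared resource. Staircasing and swapping the responses leave that structure intact.

First check that the staircase was frozen in the main blocks, because a running one would hold tracking at 75% in both conditions. It only takes a look at the speed column.

Then give both tasks the same time course. Show the colours and ringed targets together for about 1.2 s. Remove the rings and leave the squares visible but white during tracking. Stop the dots, show both probes together (one ringed dot, and the colours with one changed on half the trials), and only then ask one randomly chosen question. Recalibrate both tasks and collect about 250 responses per task and condition from each person.

This may not bring out a tracking cost in everyone, so check individuals as well as the mean. The tasks can also now compete during encoding, so mutual costs won't tell you which stage is shared.

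If tracking still won't budge, manipulate priority. Keep the stimuli fixed and run counterbalanced blocks paying 80:20, 50:50 and 20:80 for memory versus tracking, with points shown after every trial. If tracking falls as memory recovers, they share a resource. Include both single-task baselines, aim for 60 to 80 trials per condition, and plan on about 20 people, since eight could easily miss a cost of a few points.

The tracking display may also disrupt memory through visual interference or eye movements. If your memory-only trials have a blank delay, that difference is built into your 14 points. Match the displays in all conditions, telling people which set to ignore, require fixation, and keep the dots grey and away from the squares' locations.

If your question is about storage alone, keep encoding separate, though an absent tracking cost is then weak evidence. If target cueing starts within a few hundred milliseconds of the squares, it may interrupt encoding, so extend that gap to a second.

Finally, 75% rules out ceiling but doesn't guarantee that tracking is sensitive to attention. If the staircase pushed speed very high, errors may come mostly from close encounters that extra attention can't rescue. Try more targets at a slower speed, with all objects at least 2.5 degrees apart.

If tracking ignores both payoffs and memory load even with matched timing, report it as asymmetric interference.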